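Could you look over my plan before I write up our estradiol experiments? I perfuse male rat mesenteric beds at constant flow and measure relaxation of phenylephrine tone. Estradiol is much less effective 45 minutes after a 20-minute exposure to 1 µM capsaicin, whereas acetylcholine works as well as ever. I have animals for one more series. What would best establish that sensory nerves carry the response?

Spend that series testing nitric oxide (NO) separately. Capsaicin liberates the neuropeptide CGRP, which can almost eliminate stimulated endothelial NO within an hour, while replacement prostanoids keep acetylcholine looking normal.

In companion beds, compare acetylcholine after capsaicin and vehicle using 10 µM indomethacin plus 70 mM KCl, replacing sodium. Weaker relaxation with preserved NO donor responses reveals endothelial impairment.

Then repeat your estradiol comparison at matched phenylephrine tone with indomethacin and 100 µM nitro-L-arginine, allowing at least 45 minutes. A surviving capsaicin effect supports nerves. Otherwise, claim only "capsaicin-sensitive" dilation.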